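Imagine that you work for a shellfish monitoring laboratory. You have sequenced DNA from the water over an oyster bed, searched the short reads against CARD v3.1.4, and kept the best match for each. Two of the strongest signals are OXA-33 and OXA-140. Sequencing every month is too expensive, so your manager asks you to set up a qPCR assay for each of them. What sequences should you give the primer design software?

First establish which gene is there, because those two assays would probably measure the same thing. Align both references against their whole family, and look at the lengths. In this release, both are shortened copies of OXA-4, so top hits can split one gene between names. Your candidate is therefore OXA-4, even though OXA-1 is the famous relative. Now assemble your reads, compare the complete gene with full-length alleles, and map reads back to check the distinguishing positions. If they agree, design one assay from that assembled gene.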